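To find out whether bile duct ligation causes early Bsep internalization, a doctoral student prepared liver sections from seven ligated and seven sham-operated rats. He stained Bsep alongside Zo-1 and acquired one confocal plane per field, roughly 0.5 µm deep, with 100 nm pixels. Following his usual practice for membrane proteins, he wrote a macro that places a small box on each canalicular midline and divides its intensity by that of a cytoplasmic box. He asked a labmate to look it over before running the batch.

The midline box is the part to change. At this optical thickness it may contain packed microvilli or mostly bile space, so even a canaliculus with all its Bsep in place can look depleted. That is the probable, though unproven, reason why center ratios separate groups less well. Two junctions of equal brightness are better landmarks because they locate membrane in the focal plane.

The macro should instead calculate **junctional Bsep over neighboring cytoplasmic Bsep, with the midline excluded**.

First, have it sample perpendicular strips measuring 8 µm by 0.3 µm, avoiding bends and branches. A few extended strips will show where the cytoplasmic signal reaches a plateau.

Second, filter solely on Zo-1. The two maxima must differ by no more than 15%, since inequality suggests tilt. The trough must fall below 20% of the dimmer maximum, and both tails must be flat. Start with a separation of 0.8–2.5 µm, but check this against actual widths because ligation can distend canaliculi. Losing the great majority of candidates is normal.

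Third, order the remainder by symmetry and trough depth, counted equally, and save the best 20–30 from each image.

Fourth, total the Bsep from both cells in three fixed zones. Zone M spans 0.5 µm centered on each maximum, zone N spans the adjoining 0.5 µm away from the lumen, and zone F spans 1 µm of deeper cytoplasm. The output is M/(N + F), which decreases as Bsep moves inward.

Finally, test ligated against sham with one summary value per rat, because individual strips overlap too much to classify. Before interpreting the result, he should see a symmetric double peak in the averaged Zo-1 signal, consistency among the shams, and a drop in a positive control for retrieval. These checks matter because the measure has had little validation. Whole-profile variance should accompany it as a second readout.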